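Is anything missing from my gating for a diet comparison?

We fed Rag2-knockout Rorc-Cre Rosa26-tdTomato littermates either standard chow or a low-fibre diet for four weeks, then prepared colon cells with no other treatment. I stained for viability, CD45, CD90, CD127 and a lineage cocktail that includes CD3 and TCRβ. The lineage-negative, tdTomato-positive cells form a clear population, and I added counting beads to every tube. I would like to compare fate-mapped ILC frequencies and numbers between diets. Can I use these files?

A hasty review would mark your counts down for hidden T cells, and it would be discarding real ILCs. That concern belongs to Rorc fate-mapping mice that have T cells. In those animals, abundant reporter-positive αβ T cells can lose surface CD3 and TCRβ together and fill roughly half or more of the supposed ILC gate. The remedy there is to stain CD5, preferably separately, and exclude the positive cells.

Your animals are Rag2 knockouts. They cannot rearrange their antigen receptor genes and so have no mature T cells, and you have not transferred any into them. CD5 exclusion is unnecessary, and the files are fine to analyse in the usual way.

1. Select leukocytes by scatter, remove doublets and dead cells, and keep the CD45-positive events.
2. Take the lineage-negative cells, using the same boundary for both diets.
3. Gate the tdTomato-positive population, ideally setting the threshold against cells from a reporter-negative mouse. Display CD90 and CD127 to document its phenotype.
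4. Divide the events in this gate by the live CD45-positive singlets to obtain each animal's frequency. Apply no correction factor.
5. Calculate cells per tube as gated events divided by bead events, multiplied by the number of beads added. Divide by the fraction of the colon preparation in that tube to obtain the number recovered per colon.
6. Compare the diets using one value per mouse, allowing for shared cages, and show representative gates with the genotype stated in the legend.

Report both frequency and number, because a change in other leukocytes can move the percentage even when ILC numbers hold steady. Also remember that tdTomato records a history of RORγt expression, so identifying current ILC3s would take RORγt staining. Your question concerns fate-mapped ILCs, and the gate you already have answers it.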